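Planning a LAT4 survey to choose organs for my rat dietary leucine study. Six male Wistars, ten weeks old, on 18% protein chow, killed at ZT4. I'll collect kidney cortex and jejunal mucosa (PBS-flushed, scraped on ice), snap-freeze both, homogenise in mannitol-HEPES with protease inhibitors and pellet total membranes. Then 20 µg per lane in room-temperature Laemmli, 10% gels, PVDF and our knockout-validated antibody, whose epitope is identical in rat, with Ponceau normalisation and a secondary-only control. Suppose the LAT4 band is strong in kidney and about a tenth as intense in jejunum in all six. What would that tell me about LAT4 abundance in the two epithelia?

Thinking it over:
A tenfold difference in all six rats would be reproducible, but anything that consistently treats the two tissues differently would be reproducible too. Could I be discarding the intestinal transporter? LAT4 is basolateral, so a brush-border preparation would deplete it. Although mannitol-HEPES is the usual starting buffer for those, I have no magnesium precipitation step, and total membranes should retain it from both organs.

Sampling matters somewhat. ZT4 falls in the resting phase, and intestinal transporters can follow feeding rhythms, while scrapings contain crypts and lamina propria that dilute the villus cells. Either could shift the ratio, but I doubt they would produce a tenfold gap in epithelium-rich samples from normally fed rats. Antibody recognition worries me less, given the knockout validation and identical epitope.

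What I cannot dismiss is digestion after collection. Jejunal mucosa carries pancreatic proteases in its adherent mucus, which a PBS flush will not entirely remove, and kidney cortex has no comparable burden. Scraping, freezing and thawing give those enzymes access to the transporter. My inhibitors help during homogenisation, but reversible ones leave with the supernatant. Room-temperature Laemmli, sensible for avoiding transporter aggregation, can then unfold substrates while sturdy proteases remain active. One cut that removes the epitope would erase the signal without necessarily spoiling the Ponceau pattern, and the secondary-only control would reveal nothing.

I would therefore read the result as less intact LAT4 recovered per microgram of jejunal membrane, leaving abundance in the living epithelia unresolved. Degradation is only a risk, but I am fairly sure it is too plausible to justify dropping jejunum on this blot. I will keep both organs and add one check, homogenising kidney together with jejunal scrapings and comparing that with each processed alone, at matched tissue inputs. If the kidney signal collapses in the mixture, the preparation is destroying LAT4. If the signals add up, I will accept that jejunal membranes probably do contain less at ZT4.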